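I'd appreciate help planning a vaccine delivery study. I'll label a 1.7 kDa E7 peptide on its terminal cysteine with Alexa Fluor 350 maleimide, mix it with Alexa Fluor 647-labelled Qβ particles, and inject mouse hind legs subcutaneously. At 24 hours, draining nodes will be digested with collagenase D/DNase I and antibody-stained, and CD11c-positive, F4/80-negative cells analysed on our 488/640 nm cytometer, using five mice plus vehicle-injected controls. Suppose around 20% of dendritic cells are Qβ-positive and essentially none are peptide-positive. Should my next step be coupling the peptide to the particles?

Alexa Fluor 350 absorbs maximally near 346 nm and emits near 442 nm, so it needs ultraviolet excitation, usually from a 355 nm laser. Neither your 488 nm nor your 640 nm line excites it to any useful degree. A dendritic cell full of peptide would look the same as one from a vehicle-injected mouse. Alexa Fluor 647 is well excited at 640 nm, so the 20% Qβ-positive figure is meaningful, but the peptide result would be negative whatever happened in the animal.

Poor delivery is biologically plausible, since a 1.7 kDa peptide can be rapidly degraded or absorbed into blood. However, this experiment cannot show it. If you coupled the same labelled peptide to Qβ, it would still be invisible, and you might wrongly decide that coupling had failed too.

Label the cysteine with Alexa Fluor 488 maleimide instead, remove the free dye, and keep that channel clear in your antibody panel. Alternatively, use a cytometer with an ultraviolet laser. Before injecting mice, pulse cells with the labelled peptide in vitro and confirm that they remain detectable after your digestion and staining procedure. An earlier harvest, at a few hours, would also help distinguish brief uptake from none.

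So coupling is not yet the next step. First repeat the measurement with a dye your instrument can see, and move to coupling if dendritic cells then take up Qβ but little peptide.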